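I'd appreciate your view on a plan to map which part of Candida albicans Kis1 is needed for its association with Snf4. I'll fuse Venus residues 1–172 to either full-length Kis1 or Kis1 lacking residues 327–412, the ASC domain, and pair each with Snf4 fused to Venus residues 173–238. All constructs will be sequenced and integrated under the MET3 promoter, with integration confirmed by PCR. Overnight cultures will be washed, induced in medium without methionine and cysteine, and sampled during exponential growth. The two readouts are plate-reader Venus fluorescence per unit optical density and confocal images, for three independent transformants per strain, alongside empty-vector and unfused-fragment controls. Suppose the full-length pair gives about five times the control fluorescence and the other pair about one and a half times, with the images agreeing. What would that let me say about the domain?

If the conclusion that the domain is needed for binding proved wrong despite clean controls, the likeliest gap would lie between the integrated gene and its protein. Sequencing and PCR verify the DNA, the shared promoter roughly matches transcription, and the negative controls define background. None shows that truncated Kis1 accumulates. All three transformants would share any instability, and both readouts depend on the same fluorophore.

After background subtraction, the signal falls from about 4 units to 0.5. A roughly eightfold reduction in available fusion protein could therefore explain the whole result. That is plausible after removing 86 residues from a subunit of a complex, since truncated proteins often misfold or are degraded. The conserved role of ASC domains in binding Snf4 makes real loss of association likely, but that support comes from outside this experiment, and both effects could occur together.

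Geometry is a lesser concern. If the tag is C-terminal, the deletion moves it relative to Snf4 and could reduce complementation despite continued binding. A flexible linker makes an eightfold loss from this alone less likely.

The result would show that residues 327–412 are needed for most of the complementation signal, but would not yet establish that they are needed for association. That claim requires an immunoblot of soluble extracts showing comparable amounts of intact Kis1 fusions and of the Snf4 fusion, using epitope tags or antibodies that recognise the fragments. Input-normalised co-immunoprecipitation would also address geometry. Neither sufficiency nor direct contact would follow from the deletion alone.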